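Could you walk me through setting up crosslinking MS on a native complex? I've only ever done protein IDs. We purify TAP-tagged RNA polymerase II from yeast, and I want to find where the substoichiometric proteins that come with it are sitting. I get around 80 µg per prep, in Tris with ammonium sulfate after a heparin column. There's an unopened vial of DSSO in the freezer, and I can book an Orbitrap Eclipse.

Start by getting rid of the Tris and ammonium sulfate, since both consume DSSO. Dialyse thoroughly into 20 mM HEPES pH 7.8, 150 mM potassium acetate, 5% glycerol and 0.5 mM TCEP, aiming for 0.5 to 1 mg/mL protein. Run an ordinary ID afterwards to confirm that your partners survived and to build a search database.

Spend about 15 µg on a titration. Warm the DSSO before opening, dissolve it at 50 mM in anhydrous DMSO just before use, and try 0, 0.25, 0.5, 1 and 2 mM for 45 minutes at 25 °C. Quench with 50 mM Tris for 15 minutes. On a gel, choose the lowest dose that shifts most subunits upwards without much material sticking in the well, then crosslink the rest at the same protein concentration.

Denature in 8 M urea, reduce and alkylate, then digest with Lys-C at 4 M urea and trypsin overnight below 2 M. Crosslinked peptides are rare, so desalt and enrich them by peptide size exclusion, keeping the earliest four to six peptide fractions. Without that column, use the high-salt fractions from SCX tips.

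On the Eclipse, start from the cleavable crosslinker MS2-MS3 template, with two-hour gradients, charge states 3 to 8, CID at 25% and MS3 triggered by the 31.972 Da doublet. Stepped HCD MS2 at about 21, 27 and 33% is faster and often finds more links, so use that if you have only one injection per fraction. Search with XlinkX or MS Annika at 1% FDR, estimated separately for links between proteins.

Check the results on a Pol II structure, where most links should span under 30 Å between alpha carbons, and trust a partner's position when several links cluster. Core links will dominate, so for partners below roughly 10 to 20% occupancy, expect to pool preps. If they still give too few links, move the tag onto the partner so that every polymerase you purify carries it.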